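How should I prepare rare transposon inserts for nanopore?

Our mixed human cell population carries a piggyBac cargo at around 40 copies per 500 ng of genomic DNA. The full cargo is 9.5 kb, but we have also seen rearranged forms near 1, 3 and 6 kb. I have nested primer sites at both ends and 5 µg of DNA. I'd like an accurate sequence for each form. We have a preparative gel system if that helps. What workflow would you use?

Leave the preparative gel for later. It looks essential if you assume gains of 1.9 for short templates and 1.5 for long ones, since (1.9/1.5)^40 is around 10,000. But those gains are guesses, and they poorly describe PCR that is repeatedly purified and restarted.

In each of six tubes, give 500 ng six LongAmp cycles with outer primers, then a 1.0× bead cleanup. Add unique molecular identifiers (UMIs) and universal tails in two nested cycles, followed by 0.9× beads in a buffer favoring fragments above 1.5–2 kb.

Now for the part that matters most: **run four rounds of ten cycles** with universal primers, extending ten minutes at 65°C. After each, use 1.0× beads and elute in 30 µl. Carry 10 µl into fresh mix for the next. You should get enough for ligation, with bands reaching full length.

Build consensuses by UMI pair, drop chimeras, and merge similarly sized sequences above 99.5% identity. Support for this schedule comes from proviruses, so check your lengths against a few limiting-dilution products. Fractionate only if the long forms have disappeared.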